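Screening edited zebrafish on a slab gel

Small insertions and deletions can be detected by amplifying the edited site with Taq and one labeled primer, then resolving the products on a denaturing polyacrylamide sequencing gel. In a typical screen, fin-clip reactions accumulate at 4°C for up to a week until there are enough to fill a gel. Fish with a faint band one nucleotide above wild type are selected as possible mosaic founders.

Storage alone can produce that band. Even at 4°C, Taq may follow its normal A overhang with a second untemplated nucleotide, gradually converting wild-type product into an apparent insertion. Extra enzyme and prolonged final extension encourage this, so use only what full tailing requires.

Add three volumes of formamide to each reaction when cycling finishes, or freeze it at −20°C. Formamide added on gel day comes too late. Reamplify candidates and run them promptly before selecting fish. Because susceptibility is hard to predict, also run stored and fresh wild-type products side by side.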